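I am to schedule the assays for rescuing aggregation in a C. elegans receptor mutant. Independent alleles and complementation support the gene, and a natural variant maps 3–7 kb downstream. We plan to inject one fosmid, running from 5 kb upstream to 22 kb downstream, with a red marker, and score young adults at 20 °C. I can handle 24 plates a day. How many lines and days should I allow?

Before counting plates, I notice that the clone looks adequate mainly because it covers a mapped interval. Mapping finds only what differs between strains. Anything essential that they share is invisible to it, however far away that lies.

Here the downstream variant hints at control from a distance, yet the fosmid stops just 5 kb upstream. It may lack remote enhancers, or surroundings that prevent silencing. If so, every line could fail, and more replicates would only make me surer in doubting the right gene.

The interval doesn't tell me how much DNA rescue takes, so I'll build the schedule around two overlapping fosmids reaching 25–40 kb to each side. That range rests on one locus, but gives me a start. Each goes in at about 10 ng/µL with the marker. Alongside the pair I'll inject each fosmid alone, a compact construct and the marker alone.

Five mixtures, with three independent lines each and three assays per line, make 45 plates. I'll book three days, scoring all 15 lines daily beside wild type and the mutant. I'll also reserve a second round, in case only the pair rescues, to trim each end and test a version with the receptor gene disrupted.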